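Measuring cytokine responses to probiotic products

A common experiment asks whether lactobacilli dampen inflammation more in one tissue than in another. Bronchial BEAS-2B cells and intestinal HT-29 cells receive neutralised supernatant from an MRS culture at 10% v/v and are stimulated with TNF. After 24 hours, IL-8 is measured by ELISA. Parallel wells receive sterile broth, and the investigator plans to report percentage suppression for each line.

Cell injury alters cytokine release, so the dose must first be shown to spare each line. In BEAS-2B, roughly 3% MRS can halve metabolic activity measured by MTT within a day, although a tolerant line such as H69 takes about ten times as much. An apparent tissue difference at 10% may therefore reflect broth tolerance. Normalising to broth wells merely compares one damaged culture with another, and neutralisation does not prevent the damage.

Prepare uninoculated, pH-matched MRS at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, adding higher levels if a line tolerates them. Run a viability plate under the ELISA culture conditions, and express blank-corrected readings as percentages of wells without broth. Select a concentration at which both lines remain near 90% or above, even if it falls well below 1%. Tolerance data are sparse, which makes this local measurement necessary.

At that concentration, confirm that the supernatant also spares the cells. Then calculate suppression in stimulated wells as 100 × (1 − IL-8 with supernatant/IL-8 with matched broth).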